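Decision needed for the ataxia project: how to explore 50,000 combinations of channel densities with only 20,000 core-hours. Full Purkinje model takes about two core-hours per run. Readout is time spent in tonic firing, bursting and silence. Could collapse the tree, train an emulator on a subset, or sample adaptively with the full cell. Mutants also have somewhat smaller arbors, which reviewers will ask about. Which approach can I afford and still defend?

Train an emulator on full-cell runs, chosen adaptively. You can afford 10,000 runs, and collapsing the tree shortens it, which can erase tonic firing. A long, thin, active coupling compartment, tuned against all three states, can restore it for cheap screening, but its fitted length won't answer reviewers' questions about arbor size.

I'd spend 3,000 full-cell runs on a Sobol sample, 3,000 near uncertain regime boundaries, 2,500 repeating selected densities on mutant arbors, and 500 on independent validation, leaving 1,000 spare. Gradient-boosted trees are a sensible start, with the three time fractions normalized to sum to one. Predict all 50,000 and confirm key findings directly.

Use several mutant reconstructions, or prune the control to match measured arbors. First, pilot 50 longer runs, because slow cycling between states can bias short estimates. If the emulator validates poorly, report the directly simulated map.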